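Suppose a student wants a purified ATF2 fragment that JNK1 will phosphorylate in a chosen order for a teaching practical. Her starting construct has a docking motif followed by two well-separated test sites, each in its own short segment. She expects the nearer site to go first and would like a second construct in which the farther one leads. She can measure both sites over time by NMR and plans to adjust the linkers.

**1. If the nearer site leads, does that show that distance is responsible?**

It does not, because the sites differ in both location and local sequence. In purified c-JUN, JNK1's fast sites keep their lead when moved farther away, and bringing the docking motif closer fails to accelerate the slow threonines. Whether ATF2 behaves likewise is an open question, and findings on sequence versus position vary among laboratories.

**2. How should she separate the two explanations?**

She should exchange the two segments, moving each acceptor with its neighbours, and record time courses for both constructs under identical conditions. Both sites must remain downstream of the motif, since upstream placement strongly suppresses phosphorylation in c-JUN. Exchanging just the acceptor residues would leave any effect of the flanks behind.

**3. Which construct should she use?**

If the same segment wins in either location, she should use the exchanged construct, where the farther site now leads. If the same location wins, she should work on the spacing. If the gap merely narrows, she should adjust both segments and spacing.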